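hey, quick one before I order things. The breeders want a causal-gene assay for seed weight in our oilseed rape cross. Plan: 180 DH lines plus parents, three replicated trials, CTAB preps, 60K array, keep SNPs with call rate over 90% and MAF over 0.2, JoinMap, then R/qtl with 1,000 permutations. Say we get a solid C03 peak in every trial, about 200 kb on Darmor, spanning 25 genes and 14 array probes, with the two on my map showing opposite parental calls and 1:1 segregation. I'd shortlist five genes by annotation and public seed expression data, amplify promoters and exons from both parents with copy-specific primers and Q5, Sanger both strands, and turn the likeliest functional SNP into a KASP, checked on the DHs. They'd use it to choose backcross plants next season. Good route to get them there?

The mapping should cope with rapeseed's duplicated genome. Probes can cross-hybridise with A03, but opposite parental calls, 1:1 segregation and a repeatable peak would make a spurious locus unlikely. Copy-specific primers address mixed Sanger reads, and Q5 errors are negligible when you sequence bulk product.

I'm less comfortable with the twelve probes missing from your map. SNP filtering and exon resequencing work when both parents carry the same genes with small sequence differences. Rapeseed lines often differ by deletions, insertions and exchanges between the A and C subgenomes. A probe in a segment that one parent lacks can fail in roughly half the DHs, so your 90% call rate filter would discard the evidence. Those twelve may simply be monomorphic, but two good markers say little about the sequence between them. Your PCRs might reveal a deleted shortlisted gene, yet would probably miss an extra copy and could never find a gene absent from Darmor.

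Checking the KASP on the DHs would not expose a wrong choice. At a rough 2 cM per megabase, you would expect about one recombinant across 200 kb in 180 lines. Almost any SNP there would track seed weight equally well, including one beside a causal deletion. That linkage is good enough for backcrossing these parents, but the assay could mislead if the breeders treat it as causal in other material.

I'm fairly confident this route would give a useful selection marker, but it risks naming the wrong gene, so I'd make two changes. First, check the interval's structure before shortlisting or ordering primers: see whether the dropped probes fail in one parent and cosegregate with the peak, and confirm gene content with long reads from both parents. Second, deliver next season's KASP as a linked marker for this cross, reserving the causal label until recombinants or functional tests support it.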